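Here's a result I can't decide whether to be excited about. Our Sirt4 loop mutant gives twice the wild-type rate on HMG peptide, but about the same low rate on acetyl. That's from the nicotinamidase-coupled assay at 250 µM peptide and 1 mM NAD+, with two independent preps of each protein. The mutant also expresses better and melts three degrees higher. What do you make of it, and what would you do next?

I'd be cautiously pleased, but your assay counts nicotinamide, and HMG peptide can make Sirt4 hydrolyse NAD+ without being deacylated. More of that side reaction could double your signal while leaving acetyl unchanged, and blanks would miss it. The more stable mutant may also simply give more active enzyme. Unchanged acetyl activity argues for selectivity only if it is clearly above background.

1. For each protein, measure both deacylated products by HPLC or MS alongside nicotinamide release. Extra nicotinamide without extra product means hydrolysis. If both products double, the gain is general.
2. Run blanks without peptide and without Sirt4, and check that rates are linear with time and enzyme concentration.
3. Titrate HMG peptide from about 5 to 500 µM, then titrate NAD+, using freshly gel-filtered proteins. A changed Km cannot be explained by active fraction, whereas a higher kcat alone can.
4. Repeat at 25 °C, where a stability advantage should shrink.

If the HMG to acetyl ratio of kcat/Km still doubles for deacylated product, get excited.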